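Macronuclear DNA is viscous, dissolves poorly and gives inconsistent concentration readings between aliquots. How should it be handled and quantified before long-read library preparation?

The DNA is most likely very long and too concentrated to dissolve evenly, so each aliquot picks up a different amount. Dilute it to roughly 50 to 100 ng/µL in 10 mM Tris, pH 8 to 8.5, with 0.1 mM EDTA. Warm it at 37 °C for an hour, then leave it overnight at room temperature or for a few days at 4 °C. Mix slowly with wide-bore tips, and avoid vortexing, repeated freezing and overdrying pellets.

Then check three things:

- Measure concentration with a Qubit dsDNA broad-range assay, sampling the top, middle and bottom and aiming for agreement within about 10 to 20%. Very long DNA can read low, so vortex the measurement aliquots hard before assaying them.
- Use NanoDrop for purity, expecting A260/280 near 1.8 and A260/230 around 2.0 to 2.2. A concentration well above the Qubit value often means residual RNA, which calls for RNase A and a cleanup.
- Check size by Femto Pulse or pulsed-field gel, ideally with most DNA above 40 to 50 kb, unless your ciliate has naturally short macronuclear chromosomes.

If the DNA is clean but still uneven, pass it slowly through a standard P200 tip five to ten times, accepting a little shearing. If it stays cloudy or gelatinous with poor ratios, suspect protein or polysaccharide. Repeat proteinase K digestion and extraction for protein, or use a high-salt CTAB cleanup for polysaccharide, trying a portion first.

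For PacBio HiFi, shear to about 15 to 20 kb, which usually removes the viscosity. For nanopore ligation libraries, light shearing improves yield, but skip it if maximum read length matters. Always calculate library input from a reading taken after the final shearing and cleanup.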